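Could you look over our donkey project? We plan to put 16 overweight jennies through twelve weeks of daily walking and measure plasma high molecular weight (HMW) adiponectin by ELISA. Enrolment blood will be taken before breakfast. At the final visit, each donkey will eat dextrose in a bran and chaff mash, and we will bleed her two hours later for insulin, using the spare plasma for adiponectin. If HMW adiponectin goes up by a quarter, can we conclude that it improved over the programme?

No, because you would be comparing a resting sample with one taken after a glucose test meal. Across horses and ponies, median HMW adiponectin is roughly 20–50% higher two hours into an in-feed oral glucose test, with no detectable change in total adiponectin. In donkeys this is a risk to check, but a similar rise could supply your entire hoped-for improvement.

I would run the project as follows.

1. Add a draw before the mash at the final visit, and compare that sample with enrolment. This is the change that matters most, and it gives a fair comparison however donkeys respond to the meal.

2. Prepare the animals identically at both visits. Withhold hay and concentrates for three hours, then take the resting blood. Use this plasma for any HMW-to-total ratio too.

3. Keep the two-hour draw for the insulin and glucose responses.

4. If you want to use spare test plasma in future projects, assay each jenny's pre-meal and two-hour samples on one plate. Subtract the first value from the second, calculate the mean difference and its confidence interval, and compare these with the 25% change you hope to claim. A narrow interval around zero means that timing matters little for group averages under your protocol. A nonsignificant result with a wide interval does not show that.

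5. If a pre-meal draw is missed, resample that donkey at rest. If you cannot, report that sampling and programme effects cannot be separated for her. Do not borrow a correction factor from horses and ponies, since their responses vary and about a third show no rise.

To credit any change to the walking itself, include an unexercised group sampled in the same way. Book two draws for the final visit, and base your conclusion on the resting values.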